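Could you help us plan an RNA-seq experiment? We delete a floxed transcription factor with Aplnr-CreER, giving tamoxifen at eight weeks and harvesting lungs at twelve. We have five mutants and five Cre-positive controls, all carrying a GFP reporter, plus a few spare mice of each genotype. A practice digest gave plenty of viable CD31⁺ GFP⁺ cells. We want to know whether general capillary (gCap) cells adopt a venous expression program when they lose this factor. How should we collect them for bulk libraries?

Your main task is to separate gCap cells from labeled cells that were venous all along. Expect roughly 4% of Aplnr-CreER-labeled cells to sit in veins and arteries. That tissue estimate may overlook tiny vessels, and sort purity is unmeasured. Your deletion reaches those cells too, so if they expand, a CD31⁺ GFP⁺ library could look more venous without any gCap cell changing.

Use the spare mice of both genotypes as follows.

1. Define a parent population of live singlets that are negative for CD45, EpCAM and Ter119 and positive for CD31 and GFP.
2. Stain CD157, the product of the venous gene Bst1, and exclude positive cells. ACKR1 and P-selectin are poor substitutes because the veins they mark are largely GFP-negative.
3. Take the Kit-high cells from the remainder to reduce arteriolar and residual venular carryover. Kit alone does not prove identity, and both added stains need validation.
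4. Place the cutoffs with fluorescence-minus-one controls, then sort the parent, candidate and rejected fractions.
5. Assay venous Slc6a2, Bst1 and Amigo2, arterial Gja5, and the gCap genes Aplnr and Kit. Slc6a2 is especially useful at this age because it spans the venous subsets. Tighten until contaminant signals plateau or yield becomes limiting.

Judge success by depletion of the arterial and venous genes you did not sort on. A clean post-sort reanalysis only shows that the machine followed your gates, and Gpihbp1 offers no assurance because labeled venules share it.

Your hypothesis needs one more precaution. A mutant gCap cell that really gained CD157 or lost Kit would be rejected, as could one activated by tissue injury. Keep the rejected fractions, profile the parent at single-cell resolution if you can, and check in sections whether venous transcripts appear within the capillary bed.

If the fractions do not separate, move to single-cell sequencing, or report gCap-enriched Aplnr-lineage endothelium and leave the question of conversion open.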